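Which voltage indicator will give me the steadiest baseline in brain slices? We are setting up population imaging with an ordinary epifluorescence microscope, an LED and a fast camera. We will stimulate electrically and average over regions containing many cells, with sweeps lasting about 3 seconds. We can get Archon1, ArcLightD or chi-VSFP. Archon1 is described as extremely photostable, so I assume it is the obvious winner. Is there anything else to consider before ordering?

Archon1 may well drift the most on your rig. Its reputation comes from single cells under strong red lasers. An LED excites it weakly, and your regions include all the tissue's fluorescence. Fading autofluorescence is a plausible, untested explanation for the difference.

Plan for dim Archon1 recordings that lose several percent per sweep, perhaps twice as much as ArcLightD and several times as much as chi-VSFP. The evidence is thin and expression matters, so run a pilot.

Record unstimulated sweeps with your intended light level and duration. Before filtering, calculate 100 × (F_start − F_end) / F_start, and note resting brightness and absolute loss. Image unlabeled slices through each filter set to estimate the background's share.

For experiments, subtract a matched unstimulated sweep from each stimulated one and divide by resting fluorescence. Confirm that this flattens a separate unstimulated sweep, and distrust slow features no larger than what remains.

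Compare response sizes separately, because Archon1 can give the largest responses while drifting by even more than their amplitude.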